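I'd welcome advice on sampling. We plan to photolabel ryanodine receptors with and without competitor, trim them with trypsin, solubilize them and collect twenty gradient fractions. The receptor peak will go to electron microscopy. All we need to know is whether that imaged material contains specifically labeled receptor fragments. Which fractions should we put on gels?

Choosing fractions after cutting a protein means seeing only what stays together, which can misrepresent the original. A trimmed receptor may sediment normally yet leave a strongly labeled piece near the top, among labeled contaminants. That would distort a map of the whole receptor.

Your claim, though, concerns only the material being imaged. Anything shed is missing from both the grid and a gel of the peak, so that gel answers your question however much is lost.

Use an aliquot of the microscopy pool and the matching competitor pool. Compare label-to-stain ratios band by band, confirm the competable bands by mass spectrometry, and report them as label retained in the peak.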